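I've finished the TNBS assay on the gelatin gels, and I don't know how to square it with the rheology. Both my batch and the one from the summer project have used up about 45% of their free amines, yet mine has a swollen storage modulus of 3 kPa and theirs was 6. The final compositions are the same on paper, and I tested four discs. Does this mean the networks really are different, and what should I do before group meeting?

They could be different, and the two results don't conflict. TNBS counts amines consumed, whereas the modulus reflects links that carry load. Loops within one chain and cross-linkers attached at only one end use amines without adding stiffness. First, though, check that the measurements are comparable.

Before the meeting, I'd work through these in order:

- Compare the raw rheology files. Temperature and cold storage matter most, since gelatin helices can easily double the modulus. Match frequency, strain, compression and swelling buffer, and check for slip or undersized discs.
- Rerun your discs equilibrated at 37 °C, trimmed to the plate, on rough surfaces. Include summer discs if any survive, allowing for ageing.
- Compare the preparation notes. Gelatin lot, prolonged heating, pH and order of addition can all change the network at the same final composition.
- Weigh discs swollen, then rinse out the salts, dry and reweigh. If yours swell more than theirs, that supports fewer effective links. Similar swelling points towards the measurement.

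Four discs from one mix are still one preparation, so cast another batch if there's time, ideally alongside one following their exact procedure. At the meeting, show the individual points and say that amine consumption is similar, the measured modulus differs twofold, and you're testing whether preparation or measurement explains it.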